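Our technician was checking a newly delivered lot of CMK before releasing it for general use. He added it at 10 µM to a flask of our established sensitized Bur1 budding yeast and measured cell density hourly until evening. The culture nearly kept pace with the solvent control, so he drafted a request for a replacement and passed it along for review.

This flask cannot show that the lot is bad. Even with active CMK, liquid cultures can begin recovering after roughly one doubling, whereas agar can suppress growth for days. He should spot diluted sensitized and parental cells on 10 µM CMK plates and DMSO plates. Good material should stop only the sensitized strain. Any flask test should measure substrate phosphorylation at 15 minutes, or use repeat doses every 20–30 minutes, verified by blot. Because this behavior is not consistent across labs, he should run a trusted lot alongside in both formats.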